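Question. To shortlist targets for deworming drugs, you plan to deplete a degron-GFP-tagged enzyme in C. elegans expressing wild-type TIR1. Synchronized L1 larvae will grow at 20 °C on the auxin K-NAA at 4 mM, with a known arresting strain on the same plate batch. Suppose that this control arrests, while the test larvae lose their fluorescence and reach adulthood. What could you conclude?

Model answer. Bad plates are the obvious worry, but the control's arrest rules them out.

The weakness is that a negative would rest on one way of removing a protein, backed by a visual marker. Treatments that look equivalent by such a marker can have different consequences for the whole animal.

Here the treatment is K-NAA and the marker is GFP. For unknown reasons, a target can give arrest on the natural auxin IAA and none on K-NAA, although both clear the fluorescence. You could therefore conclude only that these larvae mature on K-NAA. Striking the enzyme from the shortlist might discard a useful target.

Neither auxin is consistently stronger, so a negative needs both, tested separately. Grow the strain and its TIR1-only parent on 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium, scoring at least 100 animals per condition daily to day four. Reproducible arrest on either auxin, with healthy controls, shows a requirement. Report none detected only if development is normal and depletion verified on both.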